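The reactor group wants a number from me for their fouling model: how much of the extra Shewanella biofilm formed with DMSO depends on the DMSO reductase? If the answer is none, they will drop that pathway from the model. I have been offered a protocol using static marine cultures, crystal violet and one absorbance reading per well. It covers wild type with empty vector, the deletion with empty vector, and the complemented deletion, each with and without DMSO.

The obvious calculation is to subtract the mutant's DMSO gain from the wild type's, using the two vector controls. That could hand the modellers a false zero. In one Shewanella algae strain grown in static Marine Broth, an empty plasmid raises baseline biofilm enough to hide a roughly twofold, reductase-dependent DMSO response. I can't assume our vector is either neutral or troublesome.

So I need plasmid-free wild type and mutant on the same plate, with and without DMSO. They will show the response without interference from the plasmid or its additives, although they won't repair the complementation comparison.

I'll use strip plates and photograph bottoms and walls before dissolving the stain in 30% acetic acid for OD590. By eye, DMSO adds biofilm on the bottom in that strain, while plasmid carriers build a heavy ring at the air–liquid interface, which probably swamps the signal. Photographs won't give me an effect size.

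I'll send the modellers the wild type's DMSO gain minus the mutant's, both calculated from the plasmid-free totals.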